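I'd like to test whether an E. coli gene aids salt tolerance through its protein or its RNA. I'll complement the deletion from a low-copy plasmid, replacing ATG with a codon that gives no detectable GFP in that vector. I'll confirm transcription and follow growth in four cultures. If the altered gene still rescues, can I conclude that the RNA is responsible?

Your definition of “off” comes from a different case than the one you're judging. Thresholds transferred like that assume a common baseline, and can declare something absent when it's there. A disc test for staphylococci can miss antibiotic resistance in S. pettenkoferi, probably because that species' clear zones are so large that even shrunken ones pass.

Here GFP supplies the threshold, and continued translation is what could slip through. You might credit the RNA with the protein's work.

So no. Start-codon strengths and rankings don't reliably carry between genes, and a codon silent on one can give roughly a third of normal expression on another. Look for nearby in-frame starts first. Then randomize your gene's start to NNN and screen about 100 clones for its own protein, using a C-terminal tag if necessary. Sequence and rebuild the lowest expressers, and confirm their protein levels under salt stress before interpreting any rescue.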